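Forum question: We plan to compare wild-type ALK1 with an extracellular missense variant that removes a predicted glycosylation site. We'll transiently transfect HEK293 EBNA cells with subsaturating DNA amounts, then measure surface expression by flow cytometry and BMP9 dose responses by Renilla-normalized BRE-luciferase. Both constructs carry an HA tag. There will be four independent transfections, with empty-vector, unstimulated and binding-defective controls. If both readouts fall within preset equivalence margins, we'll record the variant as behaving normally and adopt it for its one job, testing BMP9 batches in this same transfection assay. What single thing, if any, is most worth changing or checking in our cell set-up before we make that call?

Your variant only has to report BMP9 activity in the same assay in which you are validating it, so a concern matters only if it could produce a misleading match there.

One candidate is endogenous signaling, since HEK293 cells have BMP receptors of their own and could respond even if the variant were dead. Your empty-vector and binding-defective controls will show how much of the response requires functional transfected ALK1. Another is receptor excess masking a partial defect. Subsaturating DNA doesn't prevent high expression in individual cells, but you are measuring surface receptor and full dose responses, so a defect large enough to affect batch testing should appear. Both constructs carry HA, which makes the tag an unlikely source of bias, and four independent transfections judged against preset margins give you a reasonable test of equivalence.

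Serum deserves a thought because it contains active BMP9, which can raise the baseline in ALK1-expressing cells and compress the response. This is why such assays are normally stimulated in low-serum or serum-free medium. You don't specify your medium, but your unstimulated wells, read against the receptor controls and dose curves, would already expose that problem. It would be hard to mistake two nearly flat curves for a working potency assay.

Finally, HEK293 EBNA cells differ from endothelium in glycosylation and in coreceptors such as endoglin, and the predicted site may not even be occupied. Those points would matter if you were classifying a patient's variant or claiming that the glycan is dispensable in blood vessels. They don't affect a reagent that will be used in these very cells, so an endothelial line or a glycosidase digest would not change your decision.

I see little risk of a misleading call and nothing in the cell set-up that needs changing. Go ahead, and if both readouts meet your margins, record the variant as behaving normally in this assay and use it for batch testing.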